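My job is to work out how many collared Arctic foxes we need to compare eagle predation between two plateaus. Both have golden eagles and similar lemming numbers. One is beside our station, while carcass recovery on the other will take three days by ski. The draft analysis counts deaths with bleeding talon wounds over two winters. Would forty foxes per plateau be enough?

Before calculating power, I notice that the evidence will wait longer in one group than in the other. If a sign disappears with time, unequal waiting can produce a difference by itself, and a larger sample only makes that error more convincing. Eagles and corvids can strip a fox within four hours, so both counts will tend to be low, and the distant plateau may look falsely safe.

I need a better case definition first. Feathers in the mouth, probably taken when the fox bites back, can outlast the wounds. The crews must open the jaws before moving the head, photograph any feathers and bag them dry for identification. We will then skin the upper neck and shoulders, even when the skull is undamaged. Severed ribs will count only as feeding, which eagles can do too.

There is no known correction factor, so I'll test forty against a range of detection rates. I'll run the comparison first with bleeding talon wounds alone, then adding probable kills: those with eagle feathers in the mouth and no evidence of another killer.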